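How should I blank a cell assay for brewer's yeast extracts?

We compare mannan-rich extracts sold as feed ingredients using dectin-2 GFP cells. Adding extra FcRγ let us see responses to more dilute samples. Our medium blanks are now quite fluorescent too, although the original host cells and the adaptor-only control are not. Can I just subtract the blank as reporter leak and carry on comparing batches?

A quick subtraction would label as leak what is probably a real response, and it would hide any loss of resolution between batches. Dectin-2 binds high-mannose glycans from mammals as well as yeast. With abundant FcRγ, those in your culture may be enough to activate it.

Split the cells into normal medium, medium with 25 mM mannose and medium with 25 mM galactose. Wait roughly 48 hours for accumulated GFP to decline, mock-stimulate for 16 hours in the same media, and run the cytometer. Mannose competes without clustering the receptor, whereas galactose should do nothing. If only mannose dims the blank, and it leaves an unrelated pathway such as dectin-1 intact, self-recognition is likely. This has not been established across many lines, so your own check matters.

Then titrate one extract on cells with and without extra adaptor. Calculate H(dose) + H(GFP) − H(dose, GFP) from binned single-cell readings, where H = −Σp log₂p, and maximize over dose probabilities. Prefer the line carrying more information, even if it is dimmer. Subtraction cannot separate overlapping distributions.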